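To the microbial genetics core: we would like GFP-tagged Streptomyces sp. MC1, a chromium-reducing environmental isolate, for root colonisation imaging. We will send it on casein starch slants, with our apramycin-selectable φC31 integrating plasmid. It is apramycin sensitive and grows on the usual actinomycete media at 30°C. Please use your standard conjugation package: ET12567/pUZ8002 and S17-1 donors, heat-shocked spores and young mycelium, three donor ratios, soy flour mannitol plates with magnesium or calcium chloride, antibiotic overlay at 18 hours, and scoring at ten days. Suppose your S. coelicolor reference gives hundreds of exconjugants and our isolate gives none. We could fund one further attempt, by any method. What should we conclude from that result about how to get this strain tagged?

An exconjugant colony requires mating, escape from restriction, integration, marker expression and survival under the overlay. An empty plate looks the same whichever step fails. The S. coelicolor result tells me that the donors and plasmid work, but little about what happened to MC1.

Poor germination or heat damage seems an insufficient explanation, because young mycelium failed too. Three ratios make donor numbers an unlikely culprit. The unmethylated DNA from ET12567 should avoid methyl-specific restriction, although other restriction systems remain possible. The apramycin marker works broadly in streptomycetes, so I put that low.

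What strikes me is how much these many conditions share. Every mating used soy flour mannitol, one overlay regime and one integrase. A missing φC31 attachment site would defeat them all, though that site lies in a well-conserved gene. The donor-killing antibiotic, presumably nalidixic acid, could also erase successful transfers if MC1 is sensitive.

The medium is easier to overlook because the isolate grows on the usual recipes. Yet growth does not show that mating can occur there. The agar influences how quickly the recipient develops, what its surface is like, and whether it secretes something that kills E. coli. Swapping magnesium for calcium leaves that nutritional background untested.

Protoplast transformation or electroporation would bypass mating, but each needs its own strain-specific development and delivers double-stranded DNA that is exposed to restriction. With one attempt available, I see too little evidence to justify that gamble.

I would conclude only that this package failed, and spend the remaining attempt on conjugation using magnesium-supplemented casein starch agar, a different base that already supports MC1. Beforehand, I would confirm that the isolate tolerates the donor-killing antibiotic and that it carries the attachment site, correcting the overlay or vector only if a check fails. I am confident that the blank plates do not establish that conjugation is impossible, but only moderately hopeful that this particular medium will rescue it.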